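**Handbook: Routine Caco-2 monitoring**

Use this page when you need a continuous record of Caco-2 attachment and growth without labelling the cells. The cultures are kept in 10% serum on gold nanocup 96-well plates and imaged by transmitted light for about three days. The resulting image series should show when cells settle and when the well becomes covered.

1. Coat wells and blanks with 50 µL sterile polyethyleneimine (100 µg/mL) for two hours at 37°C. Only material near the gold registers, and this film generally attaches Caco-2 better than serum alone, poly-L-lysine or collagen IV.
2. Rinse twice with sterile water, as loose polymer damages cells.
3. Record the baseline in warm medium now, because coating shifts it.
4. Seed 20,000 cells in 100 µL for a stable signal, since 10,000 leaves it sparse.
5. Confirm the improvement against bare wells, because experience differs between labs.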